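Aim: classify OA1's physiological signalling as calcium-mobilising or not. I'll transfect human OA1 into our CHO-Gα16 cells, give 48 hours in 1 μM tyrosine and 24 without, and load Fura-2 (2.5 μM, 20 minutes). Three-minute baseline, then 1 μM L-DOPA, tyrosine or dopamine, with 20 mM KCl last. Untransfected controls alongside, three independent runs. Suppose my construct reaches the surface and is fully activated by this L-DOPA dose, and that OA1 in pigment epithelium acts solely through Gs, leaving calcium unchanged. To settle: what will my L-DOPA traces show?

Let's follow one transfected cell. We keep it short of tyrosine for two days and then remove tyrosine for a third, so its protein synthesis slows and it becomes stressed. Could that silence it? It would have to lose its signalling machinery or empty its calcium stores, which is unlikely in a cell that stays attached, loads Fura-2 and holds a low baseline. We have also granted that OA1 reaches the surface and is fully activated.

Now L-DOPA arrives, and the receptor engages whichever compatible G proteins it finds. In pigment epithelium we are supposing that means Gs alone. This cell, however, also contains Gα16, which couples a wide range of receptors, including many Gs-coupled ones, to phospholipase Cβ. Within seconds the cell makes IP3, releases stored calcium and shifts its Fura-2 ratio. For the trace to stay flat, OA1 would have to be one of the minority of receptors that couple poorly to Gα16. That is possible, but this line is built to turn receptor activation into calcium. Our untransfected cells won't expose the problem, because they lack the receptor and will stay flat either way.

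A few minutes later the cell meets 20 mM KCl. CHO cells have few voltage-gated calcium channels, so we should expect little response even from healthy ones. ATP or ionomycin would be a better closing control.

So our L-DOPA traces will most likely show a transfection-dependent calcium transient, peaking within tens of seconds and decaying over a minute or a few. We would then wrongly classify a purely Gs-coupled receptor as calcium-mobilising. We can keep this line for comparing ligands, but to classify the physiological pathway we should measure both calcium and cAMP in parental CHO cells expressing modest amounts of OA1, and then in pigment epithelium with and without OA1 knockdown.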